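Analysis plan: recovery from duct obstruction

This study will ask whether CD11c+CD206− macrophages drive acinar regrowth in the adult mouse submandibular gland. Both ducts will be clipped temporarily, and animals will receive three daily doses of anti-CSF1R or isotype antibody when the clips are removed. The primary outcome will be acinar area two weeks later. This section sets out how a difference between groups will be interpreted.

Both macrophage subsets will be counted under our exact protocol before group sizes are fixed or any effect is assigned to one. Short treatment substantially reduces CD206− cells in this gland, but relative sparing of CD206+ cells has not held across laboratories. The group comparison alone could therefore mistake a joint loss for a CD206− effect.

A preliminary cohort will comprise four treated and four isotype mice of matching age and sex, all undergoing surgery. After dosing, left glands will provide bead-calibrated cytometry counts. Right glands will provide section counts of IBA1+ cells with and without CD163, used in place of CD206. Shares of CD45+ cells will not determine the decision, because depletion also lowers that total.

We will describe removal as numerically selective only when both assays show reduced CD206− cells and retained CD206/CD163+ cells. That description will not imply normal function in the retained cells. Resources will be allocated on the expectation that both subsets decline. If they do, even to different degrees, acinar area will be reported as the response to depletion of both populations.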